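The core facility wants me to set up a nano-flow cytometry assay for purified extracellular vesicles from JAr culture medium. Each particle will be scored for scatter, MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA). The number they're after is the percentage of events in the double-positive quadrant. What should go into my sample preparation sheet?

I'll let the vesicles incubate with MitoLite before any ConA touches them. My cytometry habit is to make a master mix, but in nanoparticle tracking analysis, simultaneous exposure to this pair leaves JAr and bovine follicular fluid vesicles with scant or no MitoLite signal. Adding ConA later keeps something like two thirds to all of each dye's positives there. It's an open question whether a cytometer sees the same loss, so I'll start from the order that works in tracking and test it on our instrument.

The sheet will read as follows.

1. Suspend the vesicles in PBS at about 1 × 10¹⁰ particles/mL.
2. Titrate each label alone, beginning around 1:50 MitoLite stock in PBS and 480 nM ConA. Those are ZetaView working solutions, and our detectors may need something different.
3. Mix 1 µL of MitoLite into 10 µL of vesicles and keep the tube covered at room temperature. I'll pencil in sixty minutes, since the ideal time hasn't been pinned down.
4. Follow with 1 µL of ConA, leaving the first dye in place, and stop at 120 minutes overall.
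5. Bring to 1 mL with PBS, adjust to the cytometer's single-particle counting range if necessary, and collect scatter and both colors.

On the first day I need replicate one-color tubes from the same preparation, equal in dose, volume and dye exposure, plus buffer containing both dyes to show background events. For each channel I'll divide fluorescent particle concentration by scatter particle concentration and set the dual stain beside its one-color partner.

A deficit bigger than the spread among replicates would tell me that the quadrant understates the overlap. My first attempt at improving it would be less lectin or more time in MitoLite. I'm writing the sheet with two separate additions and booking that control run ahead of any user samples.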